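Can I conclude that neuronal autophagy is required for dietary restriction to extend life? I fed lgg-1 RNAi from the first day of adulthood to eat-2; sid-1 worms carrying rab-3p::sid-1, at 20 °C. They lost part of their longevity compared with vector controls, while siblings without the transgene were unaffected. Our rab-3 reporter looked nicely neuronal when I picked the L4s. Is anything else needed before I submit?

You still need to verify specificity in old worms. Around adult day 5, rab-3 transgenes can begin expressing in the intestine, where autophagy knockdown alone can shorten dietary-restricted lifespan by roughly a tenth to a fifth. Neither L4 images nor transgene-free siblings exclude this.

Whether leakage actually changes lifespan is untested. Check your strain for silencing of an intestinal fluorescent reporter on days 5 and 10, and repeat lgg-1 RNAi in eat-2; rde-1 worms rescued with nhx-2p::rde-1. Similar shortening means the gut could explain your result. For now, conclude that lgg-1 is needed in neurons, intestine or both.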